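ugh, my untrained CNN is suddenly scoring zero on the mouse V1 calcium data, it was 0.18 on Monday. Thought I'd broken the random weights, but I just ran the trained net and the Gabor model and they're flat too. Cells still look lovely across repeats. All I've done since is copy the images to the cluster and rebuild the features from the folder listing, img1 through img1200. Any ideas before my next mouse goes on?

Your images are almost certainly out of order. Folder listings come back alphabetically (img1, img10, img100) or arbitrarily, so every model gets mismatched responses while repeat reliability stays lovely.

- Print the first ten filenames as the script loads them. Rebuild from your stimulus log or the integer in each name, matching the response order, and clear any cached features.
- If the order is right, check that there are exactly 1200 files, with no hidden extras, and view a few after loading to catch a bad copy.
- Rerun the Gabor model as a quick test, then confirm the CNN returns to about 0.18.

Save filenames alongside the features from now on. Your next mouse can go ahead, provided the rig logs which image appears on each trial.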